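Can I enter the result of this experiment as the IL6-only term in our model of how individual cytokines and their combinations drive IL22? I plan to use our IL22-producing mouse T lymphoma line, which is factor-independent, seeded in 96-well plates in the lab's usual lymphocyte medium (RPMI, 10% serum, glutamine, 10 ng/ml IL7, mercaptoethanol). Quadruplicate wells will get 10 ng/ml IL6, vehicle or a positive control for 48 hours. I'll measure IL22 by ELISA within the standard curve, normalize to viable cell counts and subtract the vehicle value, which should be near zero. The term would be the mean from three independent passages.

Consider what one of these cells has seen before you add anything. It has been growing in the usual lymphocyte medium, so it has had 10 ng/ml IL7 in the flask, and it receives more when you seed it. If it carries the receptor, as many T lymphoma lines do, STAT5 signaling is already under way when IL6 arrives and activates STAT3. For the next 48 hours, it makes IL22 in the presence of both cytokines. Its neighbor in the vehicle well is responding to IL7 alone.

Subtracting one from the other removes whatever IL7 does by itself, but leaves the effect of IL6 plus any interaction between them. A vehicle value near zero cannot reassure you here, because IL7 could induce nothing alone and still amplify or dampen the response to IL6. I can't tell whether that happens in your line. However, your model exists to separate individual effects from combinations, and any interaction hidden in this term would carry into every comparison built on it.

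The later steps look sound. Normalizing to viable cells reasonably handles differences in growth, reading within the standard curve avoids saturation, and the positive control shows whether the cells can respond. Three passages capture variation between cultures, although all three would share the same IL7 exposure. Serum is also a background, but it is one you can hold constant without deliberately adding a full dose of another cytokine.

The usual objection to withdrawing IL7 is that the lymphocytes would die, and your line's factor independence removes that concern. It does not mean the cells are deaf to IL7. Omitting it only at plating would also leave them carrying the proteins and transcripts it had already induced.

So don't enter the result from the current design as IL6 alone. Wash the cells, grow them for a couple of passages without IL7, and run the same experiment in that medium for all wells. Use the mean from those three runs as your term, even if it turns out to be zero.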